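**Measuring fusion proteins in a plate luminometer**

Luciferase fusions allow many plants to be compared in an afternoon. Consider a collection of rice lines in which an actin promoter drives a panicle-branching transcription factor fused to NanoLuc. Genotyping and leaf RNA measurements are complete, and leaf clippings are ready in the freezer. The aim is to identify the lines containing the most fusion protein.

First find the organ and stage with the highest native expression, using an atlas or qPCR of wild-type plants, and collect that material. For this factor, immature panicles are the likely choice. Raise extra transgenic siblings for dissection.

The frozen clippings could mislead because a constitutively produced regulator may be eliminated in leaves, taking its luciferase with it, while accumulating at its normal site of action. Additives in the lysis buffer come too late to reverse that loss.

Measure luminescence per unit of total protein in panicles and leaves from a few lines, subtracting the corresponding nontransgenic background. This pilot matters because native expression is only a guide, supported by sparse evidence. Then read the whole collection in the tissue that gives consistent signal, at a single developmental stage.

Where RNA is plentiful but light is absent, divide fresh leaf protoplasts from that line between 50 µM MG132 and DMSO. Lyse portions immediately and after two and four hours. A rise specific to MG132 is consistent with disposal by the proteasome.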